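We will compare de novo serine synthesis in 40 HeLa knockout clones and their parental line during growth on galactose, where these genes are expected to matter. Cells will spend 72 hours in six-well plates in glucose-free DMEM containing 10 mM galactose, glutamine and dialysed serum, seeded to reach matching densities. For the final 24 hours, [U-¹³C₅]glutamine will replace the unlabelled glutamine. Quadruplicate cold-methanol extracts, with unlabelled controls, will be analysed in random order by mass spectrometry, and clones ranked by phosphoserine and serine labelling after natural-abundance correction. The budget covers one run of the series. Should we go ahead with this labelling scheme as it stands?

Your ranking needs labelling to rise and fall with serine synthesis, as it roughly does with labelled glucose, which supplies nearly all of the precursor, 3-phosphoglycerate. Glutamine carbon gets there only by leaving the TCA cycle through PEP carboxykinase and running up lower glycolysis. That can happen in glucose-starved cancer cells, but yours have galactose, which supplies unlabelled 3-phosphoglycerate from above. Galactose is metabolised slowly, so glutamine may contribute, but heavy glutamine oxidation does not establish that it does. I don't know the split in your HeLa line.

Even a substantial contribution would leave a problem. Phosphoserine is a small pool that turns over quickly, so after 24 hours its enrichment should largely mirror that of 3-phosphoglycerate, whether synthesis is fast or slow. Serine enrichment says more about rate, because new serine competes with the 0.4 mM unlabelled serine in standard DMEM, which dialysing the serum does not remove. However, that dilution could bury a weak signal, and a knockout that merely shifted the balance between galactose and glutamine would still look like a synthesis mutant.

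Matched densities, random run order and unlabelled controls deal adequately with confluence, drift and natural abundance. They cannot separate carbon source from synthesis rate.

Nitrogen offers a more direct route. Phosphoserine aminotransferase takes its amino group from glutamate whichever substrate supplied the carbon, so [α-¹⁵N]glutamine should label new serine from either source. Normalising serine enrichment to glutamate enrichment would allow for differences in precursor labelling, although the result would still measure synthesis relative to uptake and exchange.

I would not go ahead as it stands, because there is a serious risk of spending your only run on a weak signal or a ranking of carbon source. Switch to [α-¹⁵N]glutamine and rank on normalised serine labelling. Before committing the clones, confirm in a few parental wells on galactose that this signal is well above background and falls with a PHGDH inhibitor.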